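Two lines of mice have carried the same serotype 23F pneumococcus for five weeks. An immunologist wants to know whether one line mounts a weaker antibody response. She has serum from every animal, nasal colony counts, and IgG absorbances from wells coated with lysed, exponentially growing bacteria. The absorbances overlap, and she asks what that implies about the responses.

Below saturation, background-corrected signal is roughly S = Σ aᵢcᵢ, where aᵢ is antibody activity against antigen i and cᵢ is that antigen's amount on the well.

The nose determines the first factor, because antibodies develop against pneumococci growing there in aggregates and biofilms. The culture determines the second. When an antigen is plentiful during carriage but scarce in broth, its term nearly vanishes, however much antibody exists.

Between groups, ΔS = Σ Δaᵢcᵢ. Differences directed at those scarce antigens therefore vanish too. Equalizing total protein cannot restore them, but changing the antigen mixture can.

It follows that she needs a biofilm coating, from a strain that crystal violet staining shows to be a good former. She should collect washed adherent cells after 24 undisturbed hours, lyse them exactly as she does mid-log cells, and coat each preparation at 2 µg/mL. All sera, naive ones included, then go on both at an unsaturated dilution, with colony counts used to check for unequal exposure.

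Dishes only approximate the nose, and few strains have been examined, so she should measure and report both signals.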